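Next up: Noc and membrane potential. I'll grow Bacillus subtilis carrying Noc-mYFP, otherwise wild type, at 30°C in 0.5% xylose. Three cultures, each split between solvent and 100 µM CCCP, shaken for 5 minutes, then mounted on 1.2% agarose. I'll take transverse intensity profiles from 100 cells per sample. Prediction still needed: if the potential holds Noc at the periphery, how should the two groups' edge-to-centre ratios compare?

Let's draw the profile first. Noc binds DNA and contacts the membrane through a weak N-terminal amphipathic helix, so peripheral foci raise the signal at the cell's edges. If that contact needs the potential, CCCP should release it, leaving Noc on the nucleoid and moving signal towards the centre.

Now suppose we got a misleading answer with a normal-looking solvent control. One route is ATP depletion, since a collapsed proton gradient stops oxidative ATP synthesis and can reverse the synthase. Some decline within five minutes is plausible. But the helix needs no ATP to bind, and Noc's nucleotide is CTP, so this route would require a deep secondary depletion, whereas depolarisation takes seconds. It is the less likely explanation for a rapid release, and it would not reverse our predicted direction.

The other step the control can't see is mounting. CCCP acts reversibly and can diffuse into a drug-free pad, so a long wait could allow some recovery. To erase the difference, though, cells would have to shed most of a strongly uncoupling dose of a lipophilic drug and re-energise under a coverslip with limited oxygen. With prompt imaging we'd expect the difference to survive, and matching CCCP or solvent in the pads is easy insurance. Working promptly also keeps the controls from losing potential through oxygen shortage.

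So we predict a lower edge-to-centre ratio with CCCP than with solvent. Controls should show peripheral peaks or shoulders, while treated cells should show a more central, nucleoid-associated profile, probably with a ratio below one, although absolute values depend on optical blur and where we define the edge. If we later want to attribute the effect specifically to voltage, we can repeat it in an ATP synthase mutant and compare with nigericin, which removes only the pH gradient.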